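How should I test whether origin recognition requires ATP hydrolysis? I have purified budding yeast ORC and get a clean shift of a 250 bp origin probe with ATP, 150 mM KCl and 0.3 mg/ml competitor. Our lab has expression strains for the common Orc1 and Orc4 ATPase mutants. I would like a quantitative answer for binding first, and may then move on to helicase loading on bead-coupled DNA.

Most people would reach for Orc4-R267A, the arginine-finger mutant, because it cannot hydrolyse ATP and looks normal in footprinting at 50 mM KCl and 0.08 mg/ml competitor. In gel shifts like yours, however, expect ATP to stimulate wild type about sevenfold and the mutant not at all. You would overstate the importance of hydrolysis. Do this instead.

1. Compare wild type with ATP against wild type with ATPγS, which should bind similarly. Check turnover during long incubations, because ATPγS is slowly hydrolysed.

2. Test any mutant beside wild type in your buffer with ATP, ATPγS and no nucleotide. Treat the nucleotide-free mixtures with apyrase before adding ORC. Include an Orc1 Walker A mutant and a probe with a disrupted ORC site.

3. Using the single-ORC band, calculate shifted/(shifted + free), and normalise to wild type with ATP on that gel. For each protein, divide binding with ATP by binding without it. Below saturation, a ratio near one means stimulation is lost.

4. Compare the two ways of blocking hydrolysis. If R267A binds poorly while wild type with ATPγS binds well, do not attribute the defect to lost hydrolysis.

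5. For loading, titrate both ORC and salt, covering 250–350 mM potassium glutamate. Expect the mutant to range from over half of wild-type loading to very little at high salt, though it can outperform the Walker A mutant. Successful loading does not prove normal binding, since crowded DNA on beads may compensate for weak affinity.

The evidence for the binding defect rests on one origin, and the effects of salt and competitor have not been separated from assay format, so step 2 matters for your probe. Similar binding also does not establish equal dissociation rates. Finally, once Cdc6 or Mcm2–7 is present, ATPγS inhibits their hydrolysis too and cannot isolate ORC's contribution.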